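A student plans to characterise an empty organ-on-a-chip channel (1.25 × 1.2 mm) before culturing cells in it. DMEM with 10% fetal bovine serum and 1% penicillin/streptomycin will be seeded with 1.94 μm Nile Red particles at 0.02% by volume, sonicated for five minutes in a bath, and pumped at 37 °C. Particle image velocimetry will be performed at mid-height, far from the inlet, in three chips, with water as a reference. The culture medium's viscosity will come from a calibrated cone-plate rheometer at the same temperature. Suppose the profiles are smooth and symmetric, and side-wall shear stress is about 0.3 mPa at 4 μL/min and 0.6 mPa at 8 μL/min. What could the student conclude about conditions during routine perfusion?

I start with what the medium goes through before it is imaged, since tracers and sonication could make it unlike ordinary medium. At a volume fraction of 0.0002, Einstein's relation gives a viscosity increase of about 0.05%, and even a protein coat or modest clumping leaves that trivial. Five minutes in a bath may warm the serum proteins slightly, but is unlikely to denature enough to thicken such a dilute solution. It would take a change of tens of percent to matter. Besides, at a fixed pump rate, the developed laminar profile of a Newtonian liquid does not depend on viscosity, which is measured separately here.

Next I follow a particle along the channel. At 4 μL/min, the mean speed is about 44 μm/s, so it spends roughly four minutes travelling each centimetre. Assuming polystyrene, it settles at roughly 0.1 μm/s, dropping only a few tens of micrometres in that time within a channel 1.2 mm deep. It should still follow the flow faithfully at mid-height.

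The numbers also agree with the geometry. The Reynolds number is roughly 0.1, and a nearly square duct should have a mid-wall shear rate of about 0.35 per second at the lower flow. With a viscosity of roughly 0.8 to 0.9 mPa·s, I get about 0.3 mPa, doubling when the flow doubles.

The student can conclude that routine perfusion gives steady, laminar flow with very low shear in the developed region, about 0.003 to 0.006 dyn/cm². Because the channel is nearly square, a cell at the centre of the floor would feel about the same stress, with less towards the corners, and a thin monolayer would barely alter it. That is over a thousand times below typical arterial shear, so these settings provide gentle medium exchange with little mechanical load.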